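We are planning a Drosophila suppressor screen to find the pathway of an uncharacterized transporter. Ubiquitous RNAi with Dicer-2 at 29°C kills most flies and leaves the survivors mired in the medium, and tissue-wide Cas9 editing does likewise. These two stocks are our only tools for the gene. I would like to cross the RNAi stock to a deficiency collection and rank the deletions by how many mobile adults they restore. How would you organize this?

A ranking made now could map the suppressors of hairpin toxicity and label them a transporter pathway. Your Cas9 result does not exclude this, because unrelated side effects readily converge on weak, dying flies, and boosted RNAi raises the risk.

Before screening, cross your guides to a germline Cas9 source and sequence two independent frameshifting deletions of essential coding sequence. Raise trans-heterozygotes at 29°C, invert the vials before eclosion, and score mobility and genotype counts against control crosses.

If the nulls are sick in the same way, confirm by rescue and proceed, retesting your hits in the mutants.

If they are healthy, express the hairpin in both null and wild-type backgrounds. Divide the knockdown-to-sibling ratio in nulls by that in wild type, and put a confidence interval on this odds ratio. Clear protection fits genetic compensation and could justify a screen about acute transporter loss. Persistent lethality means the hairpin kills without its target, so abandon that screen. Either verdict covers only this hairpin, and the guides need their own test.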